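The way you collect a sample can decide what you find in it, because the things that escape are often unlike the things you catch. Culture a piece of mouse intestine overnight and its villi drop into the medium. They can carry the whole detectable response to a stimulus, so if you lift out just the tissue, you get plenty of RNA and no response.

Or count heart attack deaths from inpatient files. Where patients who die in the emergency department are billed as outpatients, some of the sickest vanish from your data and mortality falls. Both samples look sound, and both lack a distinctive group. Now try this one.

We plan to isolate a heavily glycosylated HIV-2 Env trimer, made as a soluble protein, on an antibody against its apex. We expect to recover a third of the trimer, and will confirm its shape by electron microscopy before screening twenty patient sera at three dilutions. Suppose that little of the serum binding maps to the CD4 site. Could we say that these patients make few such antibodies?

Where are our villi, our uncounted patients? They are the two thirds we didn't recover. If those trimers display the CD4 site best, we'll underestimate the response and mistake a property of our reagent for a property of people.

You'll object that the column binds somewhere else. But it takes or leaves entire molecules, so remote epitopes can shift however native the product looks, probably because of the accompanying glycans. In one HIV-1 trimer, apex selection diminishes CD4-site and V3-glycan binding. For HIV-2 we have to check. Share one harvest between the apex column and a less selective one, size-purify both alike, and test monoclonals to every major epitope at matched capture. Then screen the sera on the preparation that best presents the CD4 site.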